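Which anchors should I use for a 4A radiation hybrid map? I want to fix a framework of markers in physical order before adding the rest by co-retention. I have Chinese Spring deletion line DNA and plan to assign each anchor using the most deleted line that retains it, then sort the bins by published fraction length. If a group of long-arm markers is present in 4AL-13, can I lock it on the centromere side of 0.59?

Don't lock it on that evidence. Line 4AL-13 keeps some sequence from near the end of 4AL despite its nominal break at 0.59. Most long-arm markers it retains really are proximal, but fixing a distal one among them would force a false order on your framework and on the markers you add around it. Sorting by fraction length brings a separate error, because several published distal breakpoints are out of order.

Genotype the candidate anchors across the deletion series together, including euploid, nulli-tetrasomic (missing 4A) and arm-specific controls. Reorder the lines until their marker sets nest as well as possible. An anchor belongs proximal to a breakpoint only if it is in that line and every line broken beyond it.

Where markers appear in 4AL-13 yet drop out of less deleted lines under any workable order, suspect a retained fragment. Bin them separately from the other lines' results. The panel won't fully locate such a fragment, so compare with a genetic map. Build the fixed framework from anchors with nested patterns, and add the exceptional group afterward.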